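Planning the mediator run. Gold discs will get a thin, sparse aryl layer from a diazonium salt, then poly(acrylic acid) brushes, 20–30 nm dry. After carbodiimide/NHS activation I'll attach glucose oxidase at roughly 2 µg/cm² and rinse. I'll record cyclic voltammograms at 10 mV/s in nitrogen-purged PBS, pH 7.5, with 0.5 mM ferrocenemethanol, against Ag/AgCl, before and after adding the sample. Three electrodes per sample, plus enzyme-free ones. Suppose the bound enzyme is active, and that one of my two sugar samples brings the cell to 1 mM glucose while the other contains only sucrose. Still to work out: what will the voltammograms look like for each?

Let's start at the gold and work outwards. Could the coatings block electron transfer? A thick diazonium film can, but ours is sparse, and at pH 7.5 the ionised brush swells into a mostly watery layer. Ferrocenemethanol crosses roughly 100 nm of that in milliseconds or less, while our sweep takes tens of seconds. Transport or electron transfer would have to slow by orders of magnitude to erase the wave, so we expect at most slightly smaller, more widely separated peaks.

The leftover carboxylates also make the brush a cation exchanger, so it could hold on to ferrocenium. However, the salt in PBS screens the charge and competes for those sites. Any small shift in the wave will also be present before we add sugar.

Next, could oxygen arriving with the sample steal electrons from the enzyme? It would have to rival the hundreds of micromolar ferrocenium generated at the surface, which a small addition under nitrogen won't do.

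Now we can size the signal. Our loading is about 12 pmol/cm² of enzyme. At 1 mM glucose, well below saturation, each active site turns over roughly ten times a second. With two electrons per glucose, and allowing for some depletion, that gives a few tens of µA/cm². The mediator's own peak is roughly 35 µA/cm², so catalysis should be easy to see.

Before either addition, we should get a nearly reversible pair of peaks centred around +0.2 V, separated by roughly 60–90 mV. With glucose, the enzyme keeps reducing ferrocenium back, so the anodic current rises, perhaps to around double, and flattens towards a plateau, while the cathodic peak shrinks or disappears. Glucose depletion may leave a hump. Sucrose is not a substrate and does not hydrolyse appreciably at this pH, so its trace should overlay the baseline apart from dilution, as should the enzyme-free traces with either sugar.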